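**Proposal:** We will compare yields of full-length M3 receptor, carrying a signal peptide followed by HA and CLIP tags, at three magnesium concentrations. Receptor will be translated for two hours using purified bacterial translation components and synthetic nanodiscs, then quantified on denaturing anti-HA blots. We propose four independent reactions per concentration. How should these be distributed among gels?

**Review:** Replication helps only if the single antibody sees everything being totalled. A narrow probe undercounts when its target comes in versions that it cannot recognise, as when primers for one mycoplasma gene overlook a divergent second copy. In cells, anti-HA can miss this receptor's predominant mature, N-glycosylated form, so totals require summed anti-SNAP/CLIP bands, assigned with tunicamycin.

That failure needs a matured form to exist. Your purified system has no signal peptidase, glycosylation machinery or secretory pathway, so the full-length product is the same unprocessed chain in every tube.

Proceed with anti-HA. Run four gels, each carrying one reaction from every concentration, keep signals within the linear range, and treat gel as a block when comparing yields.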